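Is the compound that reaches the instrument the one that was collected? A crystallographer cannot always assume so. Over weeks in wet ethanol, an aromatic trifluoromethyl group can become a carboxylic acid, and a handsome crystal then contains a substance that nobody set out to make.

Physiologists face a faster version. Mouse blood left on ice for two hours can lose most of its plasma arginine and gain ornithine, probably because arginase goes on working in the tube. In both cases, chemistry continues during handling, and the analysis faithfully describes an altered sample.

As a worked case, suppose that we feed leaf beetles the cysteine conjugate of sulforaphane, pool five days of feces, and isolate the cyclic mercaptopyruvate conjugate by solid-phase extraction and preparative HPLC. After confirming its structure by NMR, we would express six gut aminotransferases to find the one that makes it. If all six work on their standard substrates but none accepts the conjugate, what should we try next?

The choice of enzymes rests on a molecule seen only after lengthy handling. Any unstable compound has time to react along the way, so early forms dwindle and later ones accumulate. Purification here corresponds to the weeks in ethanol or the hours on ice, and the isolated conjugate to the acid or the ornithine. It may be overrepresented, while the precursor that would point to another enzyme family goes unseen.

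That precursor is known from beetle feces. A 4-amino analogue, which keeps the cysteine nitrogen, turns spontaneously into the mercaptopyruvate, or hydroxy, form during purification. Isolating the latter therefore does not establish transamination. Removing proteins, as one does with plasma, cannot stop a step that needs no enzyme.

Before cloning anything else, run LC-MS on fresh crude extract. Look for the amino form at m/z 295.025 in negative mode, eluting before the hydroxy form at 296.009 on reversed phase. Then feed conjugate made with [¹³C₃,¹⁵N]cysteine. If the amino form gains four daltons, it has kept the nitrogen, so prioritise enzymes that oxidise amino groups and test tissue extracts for oxygen dependence.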